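A PCR screen for a lineage marker is meant to select the Listeria isolates worth sequencing when a strain is being traced. Yet nearly identical members of one clone can lack the marker gene, probably through deletion by mobile DNA, and these true matches get discarded.

An endotoxin assay checks for bacterial contamination in material collected from cultured worms. It responds to lipopolysaccharide, a surface molecule that mycoplasma do not make, so a harvest carrying these bacteria can pass. Both tests define a whole class by a trait that only some members have.

Consider a case from animal learning.

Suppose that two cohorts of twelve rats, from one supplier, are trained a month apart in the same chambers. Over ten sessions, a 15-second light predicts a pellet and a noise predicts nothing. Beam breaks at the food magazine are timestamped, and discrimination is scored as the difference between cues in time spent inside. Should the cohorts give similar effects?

Here the class is rats that have learned, and the defining trait is lingering. Learners that make quick repeated visits, or merely arrive sooner, correspond to the markerless Listeria and the mycoplasma. Expect learning to be underestimated, perhaps very unequally, so that a cohort with few lingerers looks like a failed replication.

Mycoplasma can be given one dedicated test, but no fixed substitute serves here. Identically trained rats favour different measures, and the best one shifts between cohorts and across training. Therefore tabulate entries, percentage time and reversed latency (15 seconds minus the delay to first entry) for every trial, with zeros for inactive trials. Standardise each column within each rat, across all cues and sessions. Extract that rat's first principal component, signed so that approach is positive, and average it by cue and session. Report it with all three raw measures, expecting it to narrow any cohort gap without necessarily closing it.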